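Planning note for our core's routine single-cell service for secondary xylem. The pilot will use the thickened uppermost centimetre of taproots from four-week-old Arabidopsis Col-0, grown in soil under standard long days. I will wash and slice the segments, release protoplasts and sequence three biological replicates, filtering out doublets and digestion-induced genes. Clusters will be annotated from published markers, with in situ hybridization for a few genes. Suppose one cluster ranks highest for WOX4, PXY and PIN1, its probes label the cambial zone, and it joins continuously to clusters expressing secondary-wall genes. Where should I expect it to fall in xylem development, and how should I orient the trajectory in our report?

WOX4, PXY and PIN1 together indicate auxin-rich cambium, and continuity with secondary-wall clusters suggests a route into xylem. The tempting reading is that this cluster represents the bifacial stem cells. In the Arabidopsis root, however, auxin signalling and these markers are strongest toward the xylem side of the cambium. Cells there have early xylem identity and act as an organizer for adjacent stem cells, which also express the markers. Ranking highest for all three therefore favours the xylem side.

The distinction spans about one cell. Cambial cells are only a few micrometres thick radially, so an in situ signal covering ten or twenty micrometres can include stem cells, organizer cells and their immediate derivatives. Labelling the cambial zone confirms the tissue without separating those states. Continuity cannot separate them either, because each would connect to differentiating xylem.

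Technical effects are less likely to alter the order. An hour or two of digestion can induce stress transcripts, but is short beside the days needed to pass from cambium to mature xylem, and the probes provide evidence from undigested tissue. Doublets, typically a few percent before filtering, are unlikely to sustain a well-populated bridge afterward. Dead vessels yield no protoplasts and heavily lignified cells release poorly, which truncates the late end without reversing the direction.

The consequential risk is thus at the origin, where an offset of one cell can separate a bifacial stem cell from a xylem precursor. Calling this cluster the stem cell state could make the report appear to capture a fate decision that largely precedes it.

The cluster most likely lies at the earliest, xylem-side stage, including organizer cells and possibly some stem cells. The trajectory should run from it toward the secondary-wall clusters, with its start labelled as xylem-side cambium or early xylem precursors, and the bifacial stem cells described as upstream or unresolved.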